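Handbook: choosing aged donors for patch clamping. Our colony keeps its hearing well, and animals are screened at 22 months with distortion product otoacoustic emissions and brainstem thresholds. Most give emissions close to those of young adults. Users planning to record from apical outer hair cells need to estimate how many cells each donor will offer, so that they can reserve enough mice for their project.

Base the reservation on cell counts. An old mouse can pass both screens with only a quarter to a half of its apical outer hair cells remaining.

1. Fix a few young, intermediate and screened old cochleae from the same strain, because starting densities differ between strains and loss can begin by middle age.
2. Stain whole mounts with phalloidin and for myosin VI, so that hair cells can be distinguished from scars.
3. Sample from apex to base, noting distances and including your recording site. This matters most, because an intact base can accompany a depleted apex.
4. Count outer and inner cells separately per 100 micrometers, since inner cells may be spared. Add fields wherever gaps cluster.
5. Calculate percent survival as 100 × old density / mean young density at that site. At 25%, budget for a quarter as many candidate cells per dissection.
6. If counts and emissions disagree, recheck mapping and adjacent fields, then plan from the confirmed counts. Amplitudes cannot be converted into cell numbers.

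Evidence for losses this large is limited to males of one strain, so let your own counts set the order.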